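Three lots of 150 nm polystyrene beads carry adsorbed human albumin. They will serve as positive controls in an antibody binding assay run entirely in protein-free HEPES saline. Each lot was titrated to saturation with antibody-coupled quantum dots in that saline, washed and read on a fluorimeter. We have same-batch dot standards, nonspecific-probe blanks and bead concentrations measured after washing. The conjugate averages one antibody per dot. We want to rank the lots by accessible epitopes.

The existing readings will be analysed as usual. Buffer counts can greatly overstate access when particles are destined for concentrated serum or plasma, where loosely associated proteins are thought to mask epitopes. These beads are measured and used in the same protein-free saline, so that concern does not apply.

We will subtract blanks, convert plateau fluorescence to dot concentration using the standards, and divide by the recovered bead concentration. Lots will be ranked by dots per bead, which approximates accessible epitopes under their actual working conditions.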